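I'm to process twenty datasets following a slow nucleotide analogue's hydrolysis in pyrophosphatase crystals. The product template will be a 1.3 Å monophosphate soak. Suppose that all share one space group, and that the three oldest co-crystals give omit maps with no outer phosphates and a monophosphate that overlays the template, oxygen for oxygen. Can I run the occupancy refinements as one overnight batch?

One template will be imposed twenty times, so any fault in it would leak into every fitted fraction. For that to happen, its pose has to differ from that of the product actually present. In a dUTPase it can: added product relaxes, while product made in the lattice keeps its new oxygen on the attack axis. The unmatched oxygen then looks like part of a pentacovalent intermediate.

But my oldest crystals already supply the comparison. With the outer phosphates gone, they show product alone, formed in place, and their omit density matches the soak. When both preparations give one pose, either is a valid reference.

I'll keep the template and queue all twenty tonight, with tetrahedral substrate at q and product at 1 − q, starting q from the leaving-group density.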